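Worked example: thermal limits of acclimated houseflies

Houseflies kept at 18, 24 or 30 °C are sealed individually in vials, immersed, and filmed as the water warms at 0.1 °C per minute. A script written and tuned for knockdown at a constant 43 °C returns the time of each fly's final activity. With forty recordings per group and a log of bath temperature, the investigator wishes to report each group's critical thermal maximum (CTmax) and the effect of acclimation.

Check the script against manual scores from the ramp itself, whatever its record at constant temperature. A script that calls static knockdown much too early can still place CTmax too high. It misses faint twitches in both assays, but on a ramp this is probably outweighed by bubbles, debris or flicker registering after coma. The cost is given by temperature error = ramp rate × timing error. Here, a false detection fifteen minutes late would add 1.5 °C.

1. Score a subset of each acclimation group by eye, and compute automated minus manual CTmax. Test for an effect of method, which shifts absolute values, and a method-by-treatment interaction, which distorts the acclimation effect.
2. Replace the inherited noise threshold. Record dead houseflies or empty vials over the full temperature range, note whether noise grows with warming, and take the maximum binned signal. Repeat for any new species or assay.
3. Total the activity in bins of about 15 seconds, subtract the threshold, and replace negative values with zero. Read CTmax at the last nonzero bin, and repeat the manual comparison.
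4. Graph activity against measured temperature. Expect a peak and then a collapse, and examine the video for endpoints lying well past it. Close agreement among flies is no guarantee, since a shared artifact or the end of the recording can produce it.
5. Record the last crossing of the vial's midline, defined identically for observer and script, for example by the body centre. State how many flies never cross.
6. Compare total distance moved. Like crossings, it may reveal acclimation effects that final movement misses.

Support for the upward bias is limited and its cause is unconfirmed, so no fixed correction is justified. If validation is impossible, present the endpoints as relative measures and name overestimation as the likelier error. Group rankings often hold even when the temperatures do not.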